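How can a clumsy mouse pass a coordination test? I've been reading that impaired mutants can stay on a rotating rod as long as normal mice if they've had earlier sessions, possibly because practice lets them compensate. An unfamiliar task can still expose them. So long acquaintance with a challenge can erase the usual sign of trouble.

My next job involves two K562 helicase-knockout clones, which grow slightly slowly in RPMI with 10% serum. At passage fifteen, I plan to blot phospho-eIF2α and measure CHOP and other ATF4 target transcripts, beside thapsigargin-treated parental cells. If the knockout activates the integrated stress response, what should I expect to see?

I too would be testing after long exposure, when adaptation has probably muted the response. Fifteen passages are my practice sessions, and the markers are my familiar rod. All could look parental despite mild activation, and I'd wrongly dismiss the pathway. Thapsigargin would prove only that I can see a large response.

Limited evidence says ATF4 translation remains detectable, so I'll put a red reporter behind ATF4's two upstream open reading frames, with GFP on a separate copy of the same promoter. I'll measure red/GFP by flow in 5,000 cells on four days. If the response is active, both clones should modestly exceed parental cells, and both ISRIB (500 nM, 24 hours) and helicase re-expression should bring them back down.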